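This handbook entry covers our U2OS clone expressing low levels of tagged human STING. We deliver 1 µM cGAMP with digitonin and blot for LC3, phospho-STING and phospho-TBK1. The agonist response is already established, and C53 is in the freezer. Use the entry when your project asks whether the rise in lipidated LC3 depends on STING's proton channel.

1. Fix cells 0, 30, 60, 90 and 120 minutes after cGAMP, and stain STING, Golgin97 and LC3. Divide Golgi-overlapping STING intensity by total STING intensity per cell. The peak preceding LC3 puncta, usually near 30 minutes, sets your dosing time.
2. Deliver cGAMP in digitonin buffer for 5–10 minutes, then restore medium **without C53**. This matters most. Early C53 holds STING in pre-Golgi puncta that still activate TBK1, so lost lipidation with intact phosphorylation could simply reflect blocked transport.
3. Add C53 at the Golgi peak and leave it on. Lipidation saturates by two hours, so dosing that late gives a false negative.
4. Lyse two hours after stimulation. Include cGAMP-only, C53-only and simultaneous-addition wells to separate the effects of compound and schedule.
5. Verify Golgi arrival and exit on parallel coverslips by confocal microscopy, because departing vesicles stay near the stacks. Reports of trapping vary between labs, so inspect the simultaneous control too.
6. Confirm that C53 suppresses lyso-pHluorin puncta, which report deacidification. Lost lipidation then supports channel dependence, though only pharmacologically.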